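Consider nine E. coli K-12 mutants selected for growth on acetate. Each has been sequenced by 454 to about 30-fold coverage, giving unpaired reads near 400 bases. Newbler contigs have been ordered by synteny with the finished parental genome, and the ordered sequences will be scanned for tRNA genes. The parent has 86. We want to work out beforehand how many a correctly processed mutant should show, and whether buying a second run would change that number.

An assembler can place a repeat unambiguously only when reads connect it to unique sequence on both sides. With unpaired 400-base reads, longer repeats therefore end contigs. The expected count follows from where the tRNA genes lie relative to those repeats.

First, run the chosen predictor on the parent and divide its total, T, into three classes. Let A be the genes in repetitive tandem arrays about a read long or longer, R the genes in rRNA operons, and U the remainder. Then T = U + A + R.

Second, consider the fate of each class. The U genes assemble with their unique neighbours and are nearly all retained. It is tempting to suppose that each array contributes one copy of each distinct gene. That requires a collapsed copy both to be assembled and to be placed. In practice it may be absent from the contigs, or sit on a fragment with too few collinear genes to be ordered. The array therefore tends to contribute nothing, and most operon tRNAs are lost in the same way. Hence:

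Expected count ≈ U = T − A − R.

A few genes survive, so this is approximate. In K-12, A and R together make up nearly half the total. Start from about 46 genes, with a provisional window of 39–53.

Third, notice that coverage does not appear in the formula. A second run adds reads without lengthening them, so the same loci stay unresolved. Contig number is a better indicator of depth. The lost loci are also small, so total length and coding gene count can appear complete.

Fourth, test the assumptions, since the window is not a validated threshold. Compare the loci in A and R with the actual contig breaks and revise the classes. Centre the window on the median of several trusted assemblies, all scanned as ordered sequence. Recalibrate for another assembler or paired reads.

Finally, align outliers to the parent. The derivation predicts losses at shared repeat breaks, so it is a missing U gene that calls for investigation.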